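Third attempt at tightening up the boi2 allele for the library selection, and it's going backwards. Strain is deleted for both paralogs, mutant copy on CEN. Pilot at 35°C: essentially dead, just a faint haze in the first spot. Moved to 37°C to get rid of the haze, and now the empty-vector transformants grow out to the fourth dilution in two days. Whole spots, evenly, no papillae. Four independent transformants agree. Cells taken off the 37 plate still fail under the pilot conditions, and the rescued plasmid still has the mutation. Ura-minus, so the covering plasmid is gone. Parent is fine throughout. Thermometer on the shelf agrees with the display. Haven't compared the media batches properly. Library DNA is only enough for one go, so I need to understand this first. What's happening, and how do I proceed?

My best bet is that the allele really is tighter at 35°C than at 37°C, so go back to 35°C and leave the allele alone. Some PH domain mutants of the paralog Boi1 fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2 and helps the weakened domain bind the membrane. That mechanism is unproven and Boi2 may differ, but even growth in four transformants, with sensitivity retained afterwards, points to a physiological rescue and argues strongly against suppressors or reversion.

The other serious candidate is the medium, since it may have changed along with the temperature. Differences in osmolarity, pH or nitrogen source can rescue ts mutants, and your retest under pilot conditions doesn't separate these from heat.

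One experiment will settle it. Spot the same dilutions of the empty-vector strain, a wild-type BOI2 transformant and the parent on both media batches at 25, 33, 34, 35, 36 and 37°C, or at least at 35 and 37. If growth follows temperature on both batches, the window is real, and you should select in the middle of the dead range. If it follows the batch, use the pilot recipe and ingredients. If the pilot plates are gone, splitting one fresh batch between temperatures still tests the main idea. Repeat the profile if you ever integrate or truncate the allele, since the window can change with the construct.

The faint haze at 35°C is probably just a few residual divisions in a dense spot, and is unlikely to hide real colonies. Confirm that with a mock selection, transforming with empty vector at full library density, plus a separate sample spiked with a little BOI2 plasmid. Use the intended recovery at 25°C, then watch for five days. If background is troublesome, spread over more plates or replica plate once.

Pour one batch for both the rehearsal and the real selection, keep stacks low, and put empty-vector plates beside the library plates, since drifting warmer could let everything through and mimic suppression. Best of all, remove the one-shot risk by amplifying a little library in E. coli, or by recovering the yeast transformants at 25°C and freezing pooled aliquots to select from repeatedly.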